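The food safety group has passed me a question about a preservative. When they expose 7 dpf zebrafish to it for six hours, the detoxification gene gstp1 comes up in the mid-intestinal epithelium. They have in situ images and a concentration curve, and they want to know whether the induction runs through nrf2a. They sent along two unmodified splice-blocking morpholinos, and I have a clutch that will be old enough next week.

My first thought was to inject fresh eggs, but that knockdown would be mostly gone within a week. My second was to buy a cell-penetrating conjugate. I shouldn't need one, because the mid-intestine's specialized enterocytes swallow fluid by pinocytosis, and enough bare oligo gets beyond their endosomes to act.

So I'll start a 20 µM morpholino bath at 6 dpf, alongside a matched control. The preservative goes in 24 hours later, with the oligo still present for all six hours.

Only that segment can answer the question. Continued induction in the liver or anterior gut would tell me nothing about nrf2a. I'll locate the segment with fluorescein-tagged oligo, then sort labelled cells from 50–100 pooled intestines and compare normal nrf2a transcript and gstp1 against tagged controls by quantitative RT-PCR. Bath delivery is only lightly validated, so I need that confirmation.

If nrf2a is responsible, I expect weaker induction, with some remaining because knockdown is incomplete. I'll confirm with the other oligo and several doses, and check ingestion with fluorescent microspheres. A negative would send me to a mutant.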